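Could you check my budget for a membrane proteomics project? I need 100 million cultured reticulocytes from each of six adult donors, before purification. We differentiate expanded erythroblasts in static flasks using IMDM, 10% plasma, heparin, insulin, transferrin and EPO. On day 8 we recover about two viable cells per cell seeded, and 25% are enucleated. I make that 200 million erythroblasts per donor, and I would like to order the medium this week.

Your arithmetic is right, but the yield behind it is probably held down by IMDM. Its salt and nutrient levels differ from those of blood, and your plasma does not make up for that. Human plasma-like medium (HPLM) can give around twice the enucleated fraction by day 8, with more cells too, so you might need half the input or less.

Run a pilot before ordering. Put erythroblasts from at least three donors into both bases at one density. Add 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum to each. With serum, you can drop insulin and heparin. Feed on days 3 and 6.

On day 8, count viable cells without the extruded nuclei, and measure the CD235a-positive, DRAQ5-negative fraction. Multiply these and divide by the number seeded. Your required input is 100 million divided by that yield, plus a margin for donor variation.

Budget from the pilot, because the evidence for HPLM comes from a single laboratory. Keep to static flasks, as its benefit in bioreactors is unproven.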